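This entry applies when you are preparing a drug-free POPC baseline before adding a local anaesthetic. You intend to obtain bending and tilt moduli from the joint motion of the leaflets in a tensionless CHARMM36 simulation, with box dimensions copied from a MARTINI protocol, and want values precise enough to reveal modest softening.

Leaflets lose their shared motion near a wavevector qd. For DPPC, this lies about 25% lower in CHARMM36 than in MARTINI, so check POPC for a similar drop.

Fit an atomistic pilot's leaflet cross-spectrum C to L²q⁴C/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴] below 0.9qd, obtaining qd and both moduli. For box side L, count the distinct nonzero q = (2π/L)√(i² + j²) in range, using integers i and j. Extending the run adds none.

Keep the box if at least four qualify and the moduli withstand changes of time block and cutoff. If too few qualify, widen it before adding the drug.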